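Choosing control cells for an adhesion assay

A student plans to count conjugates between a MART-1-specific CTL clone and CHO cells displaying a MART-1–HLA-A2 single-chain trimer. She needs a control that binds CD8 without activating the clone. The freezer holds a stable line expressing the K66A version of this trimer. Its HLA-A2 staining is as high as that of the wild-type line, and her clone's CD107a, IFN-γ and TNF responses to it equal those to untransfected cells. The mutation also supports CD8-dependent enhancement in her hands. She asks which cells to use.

She should use the K66A line. Trouble with this mutation arises when it is borrowed from work on a different peptide or receptor and assumed to be silent. Recognition may then persist, and surface expression may fall even with the peptide tethered. For an untested TCR, V152E is the better first choice, although it too requires validation.

Here nothing is being borrowed. The line has been tested with her own clone and its cognate peptide, at high and matched density, and all three activation markers are at background. CD8 function is also accounted for. A new mutant would only have to meet the standard that this one already meets.

She therefore thaws the wild-type, K66A and untransfected cells and performs her routine HLA-A2 stain. She labels T cells and targets with different dyes, mixes them at a fixed ratio for a fixed time, and records the fraction of T cells in two-colour conjugates. Comparing wild type with K66A estimates adhesion due to antigen recognition, while comparing K66A with untransfected cells estimates the contribution of nonactivating HLA-A2.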